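When a reagent does two things and we know it for only one, we put both results down to that one. Take fucoidan, used to block the scavenger receptors through which macrophages swallow protein-coated particles. At saturating doses it can also stimulate uptake of bare particles, and nobody knows why. The effects can cancel, hiding the receptor's role.

Or take S0859, applied to neurons to inhibit bicarbonate transport. Within minutes it can also shut down the GABA-A receptors that restrain firing. The circuit changes, and we blame the transporter. Whether we underestimate or overestimate depends on which way the extra action pushes.

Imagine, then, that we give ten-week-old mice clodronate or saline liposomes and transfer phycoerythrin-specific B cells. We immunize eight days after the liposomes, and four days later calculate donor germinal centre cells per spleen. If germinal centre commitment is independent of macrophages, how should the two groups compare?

You may want to say that they'll match. But that assumes that our reagent changes nothing else feeding the count, just as those experimenters assumed. Clodronate's extra action can be a steep fall in all splenic B cells, still present after twelve days. As with S0859, we would overrate the target: fewer germinal centre cells, apparently for want of macrophage help. As with fucoidan, we have no mechanism. Nor does everyone find the loss, so test for it.

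Count all B cells with beads, and show that result first. Where the pool has contracted, give each donor subset as a percentage of B cells in the same spleen, checking that unimmunized recipients have comparable donor frequencies across treatments. If commitment really is independent, those percentages should match even when the counts don't.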